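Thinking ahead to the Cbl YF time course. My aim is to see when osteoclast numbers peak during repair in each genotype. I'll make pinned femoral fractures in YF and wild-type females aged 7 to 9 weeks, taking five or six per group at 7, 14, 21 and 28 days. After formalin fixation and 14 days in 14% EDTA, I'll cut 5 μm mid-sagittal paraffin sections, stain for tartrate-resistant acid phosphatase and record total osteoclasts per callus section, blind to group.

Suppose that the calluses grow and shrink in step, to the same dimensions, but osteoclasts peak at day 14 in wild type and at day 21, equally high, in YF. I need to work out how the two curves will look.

I'm recording a total per section, so my first thought is that the count depends on both osteoclast density and the amount of callus I cut through. If one genotype made a larger callus, or kept it longer, that alone could raise or shift its peak. Here, though, the calluses have the same dimensions at each time point, so comparable mid-sagittal sections sample comparable areas. Growth and shrinkage will shape both curves, but they can't create a one-week separation between them.

Next I wonder whether processing could distort the counts. Tartrate-resistant acid phosphatase is vulnerable to acid decalcification and prolonged fixation, but it generally survives routine formalin fixation, EDTA and paraffin embedding. To move a peak, staining loss would have to hit particular genotypes at particular ages. With every specimen getting the same fixation and 14 days in EDTA, I see no reason for that.

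I also have to remember that a 5 μm section shows profiles of cells, and larger osteoclasts are more likely to be cut. A size difference in YF could alter the height of its curve somewhat. To change the peak day, it would have to vary over time enough to outweigh the real rise and fall in numbers, which seems unlikely.

So I expect two curves of about equal height, with the YF peak one sampling interval later. Wild type should rise from day 7 to a maximum at day 14, then decline through days 21 and 28. YF should lie below wild type at day 14, cross it before day 21, peak at day 21 and fall by day 28, probably still above wild type. I'd read that as a delayed peak in osteoclast numbers, with its timing resolved to about a week.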